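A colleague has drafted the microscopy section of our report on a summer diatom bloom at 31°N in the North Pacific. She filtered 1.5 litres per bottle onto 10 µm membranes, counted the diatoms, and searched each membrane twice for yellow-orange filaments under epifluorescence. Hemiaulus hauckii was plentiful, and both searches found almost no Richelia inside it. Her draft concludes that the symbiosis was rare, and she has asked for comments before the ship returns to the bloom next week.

Searching filters for orange filaments is routine, but it cannot establish rarity here. Richelia in these blooms can glow chloroplast-red and be masked by the membrane, so both searches could miss a symbiont present in nearly all hosts. She should keep her diatom counts and withhold the conclusion. Next week, she should count live, gently netted cells on glass, squash them slightly to separate their contents, and identify red or orange trichomes by their terminal heterocysts, using optics that transmit red. Fresh bottle counts of hosts per litre × fraction positive × heterocysts per positive host will give heterocysts per litre.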